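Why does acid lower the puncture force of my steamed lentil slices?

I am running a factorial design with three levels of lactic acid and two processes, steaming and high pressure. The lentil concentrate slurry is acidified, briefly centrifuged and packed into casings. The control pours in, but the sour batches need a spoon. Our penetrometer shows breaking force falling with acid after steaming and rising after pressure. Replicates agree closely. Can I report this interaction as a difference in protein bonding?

Your sour batches need a spoon, which suggests that they have begun to gel before processing. A storage modulus of only about 10–100 Pa can hold bubbles, and brief centrifugation will not reliably clear them. Steam then merges them into cavities, whereas pressure makes them smaller. A penetrometer breaks the gel, and cracks start readily at cavities, so air alone could lower your steamed readings. It would do so in every replicate.

Work through these checks before writing about bonding.

1. Run an oscillatory test on each raw slurry. Divide the loss modulus G″ by the storage modulus G′. A ratio below one flags possible air retention.
2. Find the linear range of the finished gels with a strain sweep, then compare G′ at 1 rad/s on a roughened plate. This is your most useful addition, because cavities generally affect gentle deformation less than fracture.
3. Keep your puncture test, and compress matching cores twice to obtain hardness and cohesiveness, the second force area over the first.
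4. Slice and photograph all six treatments. Electron micrographs show too small a field for this job.
5. Compare the measurements. Lower force and cohesiveness with steady G′ and larger cavities point to defects. Lower force and G′ without cavities suggest a weaker network. A rise in both supports reinforcement, without identifying the bonds.
6. If cavities differ, degas the slurry while it still pours, remix gently after any centrifuging, and then fold in the acid. Look for fewer cavities and restored force.

Also record pH and weigh any liquid in the casings. Losing a mass fraction s raises protein concentration from c to at most c/(1 − s), which could help firm your pressurized slices.

The link between cavities and softness rests on visual evidence, and the degassing control is unvalidated, so keep coarse aggregation as another possible contributor.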